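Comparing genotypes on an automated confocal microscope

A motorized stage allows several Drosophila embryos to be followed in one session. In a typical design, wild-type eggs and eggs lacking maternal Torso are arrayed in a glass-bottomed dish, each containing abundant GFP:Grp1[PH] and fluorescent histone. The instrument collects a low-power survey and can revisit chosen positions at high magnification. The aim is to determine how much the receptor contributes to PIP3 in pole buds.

Most users would begin by having the software rank polar brightness in the survey. That ranking can place mutants level with controls or above them, because the sensor's polar domains can survive and enlarge in Torso's absence. Off-target lipid binding is a possible but unproven cause. A single survey also catches embryos at different mitotic stages.

Mount the eggs with their posterior tips against the glass, and visit only as many as permit a high-resolution stack every 30 seconds. For each segmented bud, calculate R = M/C from raw intensities. Here C is the mean of the interior without the nucleus, and M is the mean of rim pixels brighter than 105% of perinuclear cytoplasm. Average R within each embryo and frame.

Shift every trace to that embryo's own cycle 10 metaphase, and show the preceding 300 seconds. Designate metaphase for testing beforehand, since genotypes that separate then may overlap 150 seconds earlier. As this window is not firmly established, inspect the complete curves. Repeat with other cutoffs too, because selecting bright pixels inflates weak ratios.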